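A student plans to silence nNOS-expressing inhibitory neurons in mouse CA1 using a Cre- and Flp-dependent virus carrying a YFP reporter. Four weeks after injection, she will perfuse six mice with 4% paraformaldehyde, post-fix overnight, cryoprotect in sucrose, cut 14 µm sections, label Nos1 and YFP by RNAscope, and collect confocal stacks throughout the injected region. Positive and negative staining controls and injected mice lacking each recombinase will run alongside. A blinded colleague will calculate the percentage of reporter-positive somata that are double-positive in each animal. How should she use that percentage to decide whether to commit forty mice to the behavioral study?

The percentage describes how often a labeled cell contains Nos1, which is only part of what the behavioral study requires. It could approach 100% even if the virus reached very few of the intended neurons, leaving a negative behavioral result uninterpretable.

The reagents could also distort the number. Fixation and protease treatment may weaken YFP fluorescence, but detecting its RNA avoids that problem. The YFP probe might bind viral DNA or transcripts from incompletely recombined genomes, marking cells that make no functional protein. The mice lacking each recombinase should expose this, along with true leak, so no further control is needed. Poor RNA preservation and nonspecific staining are likewise covered.

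The Nos1 probe poses a less obvious risk because it also detects the low levels of transcript that CA1 pyramidal cells can express. With such a sensitive method, a wrongly targeted excitatory cell could count as a success. Requiring both recombinases should make this uncommon, but the proposed score cannot verify that, and silencing pyramidal cells could alter behavior by itself. Cell position would help only partly, since some nNOS interneurons lie within the pyramidal layer.

She should therefore add a Gad1 probe in a third channel and have her colleague count all Nos1-positive, Gad1-positive somata in the same stacks, including those without YFP. Each mouse then yields both the fraction of reporter cells that are nNOS interneurons and the fraction of nNOS interneurons reached. Reasonable thresholds, fixed beforehand and admittedly matters of judgment, would be about 90% for the first and at least half for the second across the intended region. She should commit the forty mice if at least five of the six meet both and the recombinase controls are essentially blank. A high percentage with sparse coverage calls for improving delivery first.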